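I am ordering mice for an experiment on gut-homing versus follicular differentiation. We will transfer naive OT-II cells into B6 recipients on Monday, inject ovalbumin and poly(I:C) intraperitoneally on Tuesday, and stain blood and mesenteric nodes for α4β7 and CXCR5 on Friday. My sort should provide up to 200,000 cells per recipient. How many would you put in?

Run a 5,000-cell group beside groups given 50,000 and 200,000, and compare their mesenteric nodes on Friday. That is day 3, when the larger transfers push the α4β7+ fraction up, even though competition for priming would suggest a drop. Add a Sunday harvest, by which time the fractions should agree. Sunday alone would conceal the problem.

Keep immunization identical. For both markers at both harvests, calculate high-dose minus low-dose percentages with confidence intervals. CXCR5 is unlikely to move detectably. To check exit, weigh the terminal bleed and divide each subset's donor count per gram by its node count. Expect comparable ratios, bearing in mind that survival and tissue entry contribute too.

Then settle on the fewest cells that give usable counts. Friday's blood will be too sparse to phenotype after 5,000 cells, so that readout needs a bigger transfer, accompanied by low-dose nodes and described as dose-dependent. This pattern is established only for your receptor and regimen, so recheck the doses if either changes.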